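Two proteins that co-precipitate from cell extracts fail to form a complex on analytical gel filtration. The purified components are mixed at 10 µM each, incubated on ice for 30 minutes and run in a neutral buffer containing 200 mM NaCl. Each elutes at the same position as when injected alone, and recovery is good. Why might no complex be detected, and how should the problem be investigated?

The likeliest explanation is that the complex dissociates during the run. Gel filtration dilutes the sample roughly tenfold and separates the partners over many minutes, so a micromolar interaction with fast dissociation can leave no trace. Alternatively, binding may require something in the extract, such as a bridging protein, nucleic acid, cofactor or modification, or one purified construct may be misfolded or lack its binding region.

First repeat at 50 to 100 µM in 75 to 100 mM NaCl, incubating at room temperature and using a small column. Run matched individual controls and examine fractions by SDS-PAGE. In parallel, measure binding without separation, for example by ITC with 20 to 30 µM protein in the cell and tenfold more partner in the syringe. Steady-state SPR is better if material is scarce. Binding in either assay would point to dissociation on the column.

If these are negative, return to the co-precipitation. Loss after Benzonase treatment suggests nucleic acid bridging, while loss after phosphatase suggests that you need phosphorylated protein, perhaps from insect or mammalian cells. Include beads-only and reciprocal controls to exclude nonspecific recovery.

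Then add extract back to the purified pair, ideally using full-length proteins. Rescue by untreated but not desalted extract suggests a small cofactor. Rescue by both suggests a bridging protein or modifying enzyme, and mass spectrometry of the precipitate is the next step.

If this fails and either protein is a noncovalent homodimer, its interface may bury a site that free subunits expose in extract. Lightly amine-couple it to an SPR chip, split it with a brief acid pulse, confirm that the immobilized signal halves, and inject the partner again. Use unrelated proteins to check for acid-induced stickiness.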